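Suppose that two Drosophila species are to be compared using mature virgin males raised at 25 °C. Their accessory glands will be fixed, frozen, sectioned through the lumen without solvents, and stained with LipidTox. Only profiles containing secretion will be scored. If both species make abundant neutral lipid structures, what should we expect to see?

The target belongs to an internal compartment, and the reagent comes from outside. An intervening barrier can make such a test falsely negative, much as an antibiotic can fail against bacteria inside implanted tubing, probably because tissue blocks the way in. With whole glands, one species' wall can exclude dye, so a dark lumen counts as unknown until it is opened and restained.

Here, however, sectioning has already opened it. Dye lands directly on the secretion, whatever the wall's permeability.

Expect stained structures in both species. Apply LipidTox at 1:50 for an hour and read the sections normally, with no puncturing. If one species instead proves negative, with the usual agreement from a second dye and label-free imaging, score the structures as absent.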